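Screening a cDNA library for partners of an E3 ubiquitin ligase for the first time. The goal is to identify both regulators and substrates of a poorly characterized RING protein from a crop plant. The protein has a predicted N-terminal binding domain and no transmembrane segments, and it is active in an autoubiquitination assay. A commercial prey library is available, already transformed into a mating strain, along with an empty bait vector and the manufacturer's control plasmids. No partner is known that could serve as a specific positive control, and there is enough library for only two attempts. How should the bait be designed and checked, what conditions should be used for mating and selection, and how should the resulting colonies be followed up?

I would screen first with a full-length RING mutant, since active ligase may degrade its substrates. Change a conserved E2-contacting residue (the equivalent of c-Cbl I383 or W408) to alanine, which preserves the fold better than mutating zinc ligands, and confirm loss of autoubiquitination. Also clone the wild type and the N-terminal domain alone.

Blot each bait and test toxicity and autoactivation with empty prey, titrating 3-AT from 0 to 10 mM. Rehearse mating with the manufacturer's controls. Wild-type bait with a plant UBC8-family E2 is a useful folding check, though a negative means little.

Mix one library aliquot with about 5 ml of bait at 10⁸ cells/ml in 45 ml of 2× YPDA for 20 to 24 hours at 30°C and 40 rpm. Spread over about fifty 150 mm −Leu/−Trp/−His plates with the lowest 3-AT that suppresses background. Count dilutions on −Leu/−Trp, aiming for at least five million diploids. Pick on days three to seven and restreak onto −Leu/−Trp/−His/−Ade.

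Sequence, rescue plasmids and retest against all three baits, empty vector and an unrelated bait. Preys preferring the mutant are candidate substrates, while those binding both may be regulators. If a prey disappears on blots with wild-type bait, proteasome inhibition may restore the signal. Try plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake, alongside drug-free plates, and blot to check that this starting dose raises the prey level. Confirm candidates by co-immunoprecipitation in planta, then by ubiquitination and stability assays.

Save the second aliquot until then, using the N-terminal bait if hits were scarce or wild type for RING-dependent partners.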